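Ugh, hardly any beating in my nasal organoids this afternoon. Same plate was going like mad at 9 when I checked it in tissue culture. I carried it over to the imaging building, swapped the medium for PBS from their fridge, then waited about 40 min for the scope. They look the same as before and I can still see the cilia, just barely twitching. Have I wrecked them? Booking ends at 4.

Probably not. Cold slows cilia dramatically, and fridge PBS followed by 40 minutes of waiting is enough to explain the twitching. PBS also lacks nutrients and often calcium, but intact organoids usually recover.

1. Replace the PBS now with culture medium warmed to 37 °C, ideally with 10 to 25 mM HEPES if the scope has no CO2. Warm HBSS with calcium and magnesium will do for a short session. Pipette gently, since cold softens Matrigel and the domes may lift.
2. Put the plate in a 37 °C incubator or heated stage chamber for 20 to 30 minutes. If you have to fetch medium, start warming the plate in the meantime.
3. Check an organoid that was beating well this morning. You should see it picking up within that time, though full speed may take nearer an hour.
4. Film at 37 °C once the speed is steady across two readings five minutes apart. Note the PBS exposure if you're measuring beat frequency.

If they're still sluggish near 4, return them to the incubator in fresh medium and rebook for tomorrow, as today's frequencies would be misleading. I'd only worry if they're still barely moving in the morning or turn dark and shed cells. Next time, bring warm medium in an insulated box and leave the plate in an incubator until the scope is free.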